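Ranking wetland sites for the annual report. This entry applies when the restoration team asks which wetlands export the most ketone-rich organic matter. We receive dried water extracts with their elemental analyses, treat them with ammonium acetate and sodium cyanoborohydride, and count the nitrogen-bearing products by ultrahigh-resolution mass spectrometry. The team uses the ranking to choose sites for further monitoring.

The usual approach gives every extract a large reagent excess, but overdosing can suppress labeling and make a ketone-rich site rank low.

1. Calculate oxygen millimoles (milligrams × oxygen fraction ÷ 16), because this sets the dose.
2. Run ammonium/hydride equivalents of 2/0.4, 10/2 and 50/10 with reagent-free controls, since the optimum is known for only one material.
3. Rank each extract where its nitrogen-containing signal and extracted nitrogen both peak, because overdoses resemble underdoses.
4. If conversion is insufficient, lengthen all reactions equally, since time increases conversion, although carbon recovery falls.

Acidify in a hood, because hydrogen cyanide can evolve.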